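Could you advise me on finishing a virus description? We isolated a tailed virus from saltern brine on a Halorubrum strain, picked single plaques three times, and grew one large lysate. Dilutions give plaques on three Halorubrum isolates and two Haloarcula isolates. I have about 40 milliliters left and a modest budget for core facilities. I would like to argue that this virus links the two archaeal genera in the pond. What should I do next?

Establish first that one virus is responsible. Two can persist through repeated picking, and one on each genus would explain your plates equally well.

Sequence the remaining lysate, assemble it de novo, and inspect every well-covered contig. Measure heads and whole tails on many intact particles by electron microscopy, looking for separate size groups. Then test plaques from all five isolates by genome-specific PCR, with uninfected lawns as controls.

One genome, one particle type and matching plaques would support your argument. Until then, those five hosts belong to the lysate.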